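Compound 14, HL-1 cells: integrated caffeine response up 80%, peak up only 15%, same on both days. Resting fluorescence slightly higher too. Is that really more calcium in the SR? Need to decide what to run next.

Possibly, but I wouldn't read it as 80% more. A much larger integral with little change in peak mostly means a longer transient, and my best bet is slower calcium removal. While caffeine holds the ryanodine receptors open, the SR cannot retain calcium, so the decay mainly reflects NCX. Reduced extrusion would also explain the higher baseline, and could modestly increase SR load.

The next possibility is that the store really is much larger but the dye is saturating, which flattens the peak. Also, if you use ΔF/F0, a higher baseline shrinks the apparent response, whether it comes from resting calcium or compound fluorescence.

Start with the traces you have. Compare background-subtracted ΔF, then scale each trace to its peak and fit the late decay. A longer time constant favors slower removal, while a flat top followed by a normal decay suggests saturation.

Next, run one plate of vehicle and compound 14, with about six wells per condition. Give 10 mM caffeine in normal buffer and in sodium-free, calcium-free buffer, using NMDG or lithium in place of sodium plus 1 mM EGTA. Switch only about 30 seconds beforehand so that loading changes little. This removes NCX and calcium entry from the comparison. If the increase persists, a larger store is likely. If it disappears, extrusion or influx explains most of it.

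Finish some wells with 5 to 10 µM ionomycin in high calcium to find the dye's ceiling. If caffeine peaks approach it in either buffer, repeat with a lower-affinity dye such as Fluo-5F. Include cell-free wells with compound to check its fluorescence, and wells pretreated with 1 µM thapsigargin to define an empty store.

If it remains ambiguous, integrate the caffeine-evoked NCX current under voltage clamp, which measures released calcium with much less dependence on removal speed. Fura-2 would separately tell you whether resting calcium is really higher.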